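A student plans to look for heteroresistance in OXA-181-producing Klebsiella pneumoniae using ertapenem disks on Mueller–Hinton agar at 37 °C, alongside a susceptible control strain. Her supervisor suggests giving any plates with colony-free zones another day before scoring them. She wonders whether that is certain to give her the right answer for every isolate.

**1. Most people would score the plates the next morning. What can go wrong?**

They can record negatives before colonies become visible. Around meropenem disks, OXA-48-like producers can show nothing at 20 hours and colonies at 40, even with a susceptible diameter. The delay can occur with ertapenem too, though the evidence is thinner.

**2. Is the extra day certain to settle each isolate?**

No. It is not established that 40 hours always suffices, so a zone that stays bare does not exclude heteroresistance. Nor do late colonies prove it. They might be a resistant subpopulation, or ordinary survivors growing where the isolate's enzyme has removed the drug, even if the control zone is bare.

**3. How should she proceed?**

She should record diameters at the standard time, photograph at 20 hours and leave bare zones undetermined. She should then incubate those plates and the control to 40 hours in total and check them against the photographs, repeating the run if the control grows within its zone. With a valid control, she should report bare zones as screen-negative and zones with colonies as presumptively positive.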